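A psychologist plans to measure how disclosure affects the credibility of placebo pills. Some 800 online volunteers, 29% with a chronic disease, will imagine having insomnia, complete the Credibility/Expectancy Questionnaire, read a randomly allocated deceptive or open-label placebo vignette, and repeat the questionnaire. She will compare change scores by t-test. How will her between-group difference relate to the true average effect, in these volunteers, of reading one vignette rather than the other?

My first thought is that the 29% with a chronic disease may judge treatments differently, having had more experience of them. To confound the comparison, though, illness would have to be associated with which vignette people read, and random allocation prevents that except by chance. With about 400 per arm, I would expect the proportions to differ by roughly three percentage points. Even if illness shifted change scores by half a standard deviation, that would move the comparison by only about 0.015 standard deviations, and the standard error already covers such imbalance. If ill participants respond differently to disclosure itself, their responses simply form part of the average she wants.

I also wonder whether completing the questionnaire first could anchor people's second answers. It could, but both arms do it, so it only defines the setting in which the effect is measured.

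I therefore expect her difference in mean change to be an unbiased estimate of the average effect of reading one vignette rather than the other in these volunteers. It will differ from the truth by chance, with a 95% confidence interval of roughly plus or minus 0.14 standard deviations of the change score. The planned t-test is suitable.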